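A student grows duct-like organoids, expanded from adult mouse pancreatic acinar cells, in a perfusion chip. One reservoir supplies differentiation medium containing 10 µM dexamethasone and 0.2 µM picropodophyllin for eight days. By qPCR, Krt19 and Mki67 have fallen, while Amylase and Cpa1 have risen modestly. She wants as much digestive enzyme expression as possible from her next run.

**Do the falling markers establish maturation?**

No. Krt19 and Mki67 decline even while continued drug exposure holds back enzyme expression.

**What should she change?**

She should supply both drugs during days 0–4 only, then flush the chip and tubing and perfuse the same medium without them until day 8. Both start acinar redifferentiation but hinder its later stage.

**How can she tell whether that helped?**

She should run a continuously treated chip alongside and compare Amylase and Cpa1 on days 4 and 8, looking for a stronger late rise after withdrawal.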